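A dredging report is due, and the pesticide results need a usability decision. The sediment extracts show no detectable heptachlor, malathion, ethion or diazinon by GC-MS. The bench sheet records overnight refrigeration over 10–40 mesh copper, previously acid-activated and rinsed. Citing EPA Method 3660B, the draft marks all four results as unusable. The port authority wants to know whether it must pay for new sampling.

Hold off on resampling. The cited losses apply to powdered copper, while coarse granules should preserve around 85% of these pesticides. Repeating the work with tetrabutylammonium sulfite would be no milder overall. Confirm that concentrated hydrochloric acid was followed by triple rinses of ultrapure water, methanol and dichloromethane. Then test retained extract, because the expected figure comes from solvent at 1 ng/µL. Spike it near the decision limit, repeat the cleanup in triplicate, and compare with untreated spiked portions. If recovery meets project criteria, keep the nondetects.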